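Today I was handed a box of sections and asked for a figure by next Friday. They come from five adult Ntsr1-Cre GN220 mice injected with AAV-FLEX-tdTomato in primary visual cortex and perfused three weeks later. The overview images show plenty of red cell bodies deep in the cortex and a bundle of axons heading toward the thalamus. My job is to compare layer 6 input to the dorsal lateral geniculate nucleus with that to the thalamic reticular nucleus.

My first question is whether I can take these as layer 6 corticothalamic cells. I know that assumption can fail when the line is used in medial prefrontal cortex. Labs get mixed results there, sometimes layer 5a cells projecting to accumbens and sometimes mostly layer 6. With prefrontal tissue, I would have to check the founder line, the layers and both targets myself.

These injections are in primary visual cortex, though, where GN220 is well characterized as a layer 6 corticothalamic line. The deep cell bodies and descending bundle are just what it should give. I have no reason to add an accumbens survey or extra control injections, so I will do the ordinary analysis.

1. I will match each injection site to the atlas and record its extent, as I would for any tracer.
2. I will immunostain tdTomato in the thalamic sections, because I could lose fine branches by relying on native fluorescence. I will add DAPI for orientation.
3. I will outline the geniculate and the visual sector of the reticular nucleus. The projection is topographic, so I need to find the labeled patch in each and sample both by the same rule.
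4. I will collect confocal stacks with matched settings, trace the axons, and divide their total length by the imaged volume. Axons cross the reticular nucleus on their way to the geniculate, so I will note that this measure includes passing fibers.
5. I will divide reticular density by geniculate density within each mouse, which keeps large injections from dominating the comparison.
6. I will plot one ratio per animal beside representative images of the injection site and both targets.

The legend can describe these as layer 6 corticothalamic axons. I will start the primary antibody this afternoon.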